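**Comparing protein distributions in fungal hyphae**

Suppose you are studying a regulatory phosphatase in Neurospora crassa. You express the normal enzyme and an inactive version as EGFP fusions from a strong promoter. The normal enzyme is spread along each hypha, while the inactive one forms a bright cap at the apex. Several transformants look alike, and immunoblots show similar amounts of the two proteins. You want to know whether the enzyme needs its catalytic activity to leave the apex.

First find out whether the cap forms with a different tag. EGFP, like many GFP variants, associates weakly with itself, which could hold a fusion wherever it becomes concentrated. The active enzyme might never reach that concentration at the apex, perhaps because it limits its own delivery. The same tag could therefore trap only the mutant. Immunoblots cannot exclude this, since they measure total protein rather than local concentration, and every additional transformant carries EGFP too.

Check the exact variant in your plasmids, then rebuild both the normal and inactive enzymes with an unrelated monomeric tag, such as mCherry. This is the decisive step. Keep the promoter, linker and fusion position unchanged. Choose transformants with similar expression of all four constructs, and confirm that the retagged normal enzyme works, for example by complementing a deletion.

Plot intensity along each hypha toward the apex. From mean intensities, calculate (apex − background)/(shaft − background). A value near one means no enrichment. For each tag, ask whether the mutant differs from the normal enzyme by more than transformants differ among themselves.

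Next, image a transport marker in a second color. Its distribution shows whether the delivery machinery also piles up, and kymographs show whether the mutant moves with it.

If the cap forms with both tags, investigate delivery, retention and retrieval. If it forms only with EGFP, report a likely tag artifact and omit it from your model. Red proteins can also mislocalize, so settle a disagreement with monomerized GFP, a small epitope tag or antibody staining of the untagged mutant, preferably at native expression.

Evidence for this artifact is limited. Its frequency is unknown, and self-association remains a proposed cause. Until you have checked your own protein, describe the cap as a property of that EGFP fusion.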